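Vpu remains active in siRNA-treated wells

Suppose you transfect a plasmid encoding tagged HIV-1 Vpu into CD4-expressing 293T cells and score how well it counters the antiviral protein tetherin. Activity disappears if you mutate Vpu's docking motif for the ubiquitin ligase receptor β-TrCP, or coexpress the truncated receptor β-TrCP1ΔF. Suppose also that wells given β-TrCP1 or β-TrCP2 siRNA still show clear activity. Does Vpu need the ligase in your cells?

These data cannot decide that. The mutation destroys the motif and the fragment occupies it, so their agreement shows only that the motif matters. The siRNA wells do not rule the ligase out. Tetherin antagonism withstands siRNA against both paralogs in 293T cells, but deleting both genes in 293FT cells brings it down to about the mutant's level, and β-TrCP2 brings it back. Residual ligase after siRNA is one possible explanation. Laboratories get different answers, so work through these steps in your own stock.

1. Set up control siRNA, each paralog's siRNA, and the pair. Give 50 pmol of each siRNA on two consecutive days and harvest 48 hours later.
2. Measure depletion, ideally by immunoblot, and confirm that a process known to need β-TrCP fails.
3. Include empty vector, wild-type Vpu and motif mutant in every treatment. Divide each reading by its own treatment's empty-vector value, since knockdown alone can alter the baseline.
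4. Record tetherin function, surface tetherin and total tetherin separately. Knockdown can halt the loss of total protein while merely weakening surface removal.
5. If wild type sinks to the mutant's level, confirm dependence by rescuing it with siRNA-resistant β-TrCP.
6. If it stays higher, write "persists after knockdown" and state by how much. Do not call it independent, even if the control process failed.
7. To resolve that persistence, first try knocking out both paralogs. Repeat the three-plasmid comparison in parental cells, knockouts and knockouts with β-TrCP2 added back.

Judge the knockout against the mutant, because some activity may never have needed the motif. A lasting wild-type advantage supports a role for the motif apart from the ligase. If the advantage vanishes and returns with add-back, report that the motif-dependent activity requires the ligase in your cells.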